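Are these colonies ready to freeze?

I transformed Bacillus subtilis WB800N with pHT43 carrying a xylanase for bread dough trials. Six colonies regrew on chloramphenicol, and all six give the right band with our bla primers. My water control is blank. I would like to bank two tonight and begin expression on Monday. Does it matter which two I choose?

Best answer: Yes, because some may lack free plasmid. WB800N has pBR322-derived DNA in its chromosome, including bla, the ColE1 origin, partial tetA, and neo-disrupted cat. Even untransformed cells should give your band. Your vector can also recombine there, conferring resistance and sometimes passing insert PCR.

Treat candidates and untransformed host with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep. Run uncut and digested samples beside your original construct. Bank clones showing free plasmid and every expected fragment, both absent from the host. Alternatively, transform the remnant-free strain KO7.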